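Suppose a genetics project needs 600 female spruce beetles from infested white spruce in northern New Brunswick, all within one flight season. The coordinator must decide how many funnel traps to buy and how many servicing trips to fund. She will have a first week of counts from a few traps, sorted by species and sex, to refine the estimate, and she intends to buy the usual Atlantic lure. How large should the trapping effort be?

Start with how a count comes about. Beetles fly near a trap, and the bait draws some fraction of them in. The weekly spruce beetle catch per trap is therefore roughly c = A × q, where A is the number flying nearby and q is the fraction captured. A budget built on the usual lure treats q as fixed, although it depends heavily on the bait.

1. Express the target as effort. With n traps, w weeks and a female share f, the expected number of females is n × w × c × f. Hence n = 600 / (w × c × f).
2. Raise c before raising n. In infested New Brunswick stands, MCOL, seudenol and spruce terpenes catch several times as many spruce beetles as the Atlantic lure, with gains in both sexes. The equation holds whether this reflects a match to eastern pheromone or a blend that is stronger everywhere, which remains an open question.
3. Bait accordingly, from the first week. Use racemic MCOL and racemic seudenol at 2 to 4 mg per day each, and terpenes at 120 to 130 mg per day, all rated at 25°C. Leave out frontalin.
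4. Estimate c from identified specimens. Eastern larch beetle may form about a quarter of the *Dendroctonus*, so an unsorted count overstates the supply.
5. Set f to about 0.25. The target then requires about 2,400 spruce beetles, giving n = 2,400 / (w × c). Add a margin, because flight varies from week to week.

The value of q also differs for the predator *Thanasimus dubius*, whose catch falls to under a fifth. That costs this project nothing. The gain in beetles cannot be assumed for another region, where lures should be compared locally before any switch or budget.

Here, buy the MCOL and seudenol blend, and calculate the traps and trips from its catch.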